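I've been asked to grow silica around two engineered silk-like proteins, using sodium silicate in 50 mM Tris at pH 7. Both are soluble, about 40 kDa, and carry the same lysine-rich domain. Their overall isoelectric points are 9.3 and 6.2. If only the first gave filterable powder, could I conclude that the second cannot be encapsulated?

I'd be giving different materials one environment, and whichever it suits less will look inherently worse. Stem-cell-derived lung cells suffer this way, losing their identity markers when grown with the support cells that their tissue-derived counterparts need. Here Tris may favour my basic protein, so I could wrongly write off the other.

With tetraethyl orthosilicate, near-neutral proteins can yield essentially nothing in Tris, even with a basic domain attached, probably because overall charge matters. Sparse evidence supports almost full capture in 50 mM glycine at pH 7.4. Silicate may behave differently, so before concluding anything I'll try both buffers at 1 mg/mL, bring each promptly back to its starting pH after adding the strongly alkaline silicate, centrifuge after an hour, and measure the protein remaining in supernatant and wash.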